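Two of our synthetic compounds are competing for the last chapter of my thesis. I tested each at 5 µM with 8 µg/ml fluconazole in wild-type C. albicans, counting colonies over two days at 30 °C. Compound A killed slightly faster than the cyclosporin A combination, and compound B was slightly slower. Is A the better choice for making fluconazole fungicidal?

You cannot tell yet. Even cyclosporin's rapid killing can give way to renewed growth by day three, and A might do likewise while B holds, or the reverse.

Set up replicates again and count washed cells on drug-free plates daily through 72 h, even after colonies disappear. Choose the compound with the larger log₁₀(starting count/72 h count), aiming for at least three. If both are undetectable, lower their doses to break the tie. Few conditions have been examined for regrowth, so look for it in your cyclosporin flasks too.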